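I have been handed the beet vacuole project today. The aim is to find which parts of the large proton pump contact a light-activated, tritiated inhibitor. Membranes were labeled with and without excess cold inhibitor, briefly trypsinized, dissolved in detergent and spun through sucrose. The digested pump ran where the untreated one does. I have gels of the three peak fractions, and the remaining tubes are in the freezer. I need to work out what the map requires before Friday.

These bands come from whatever stayed assembled in detergent. A nicked pump could drop a heavily labeled domain and barely slow down, so my map might omit its main contact. Evidence for such losses is slim, but I can check. I will run every fraction and the pellet on gels, then identify each competable band by mass spectrometry, since pump fragments near the top could lie among other labeled proteins. I will also label and digest purified pump and load it unfractionated. Labeled bands found there but absent from my peak would suggest shedding.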